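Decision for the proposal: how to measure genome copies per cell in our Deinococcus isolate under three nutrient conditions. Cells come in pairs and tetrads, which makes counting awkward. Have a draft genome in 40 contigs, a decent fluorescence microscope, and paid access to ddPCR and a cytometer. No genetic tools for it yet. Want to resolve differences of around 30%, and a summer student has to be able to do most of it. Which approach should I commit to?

Commit to ddPCR divided by microscope cell counts, since cytometry scores a tetrad as one event.

1. Grow four to six cultures per condition, harvesting at the same growth phase.
2. Count units per ml in a chamber, then score cells per unit in 200 units with Nile red and DAPI. Decide beforehand how to count incomplete septa.
3. Lyse a known volume with lysozyme and bead beating, confirming over 95% breakage in each condition. Assay diluted lysate to avoid column losses, with a DNA spike to check recovery.
4. Target two or three single-copy chromosomal genes, covering origin and terminus (align your contigs to a closed relative). Even in slow growth, replication can raise origin counts by 30% or more, so report terminus copies per cell and check the origin/terminus ratio in each condition.

Pilot one condition first, aiming for a CV below 15% between cultures. If lysis stays unreliable, image DAPI intensity per cell in the same samples for a relative comparison.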